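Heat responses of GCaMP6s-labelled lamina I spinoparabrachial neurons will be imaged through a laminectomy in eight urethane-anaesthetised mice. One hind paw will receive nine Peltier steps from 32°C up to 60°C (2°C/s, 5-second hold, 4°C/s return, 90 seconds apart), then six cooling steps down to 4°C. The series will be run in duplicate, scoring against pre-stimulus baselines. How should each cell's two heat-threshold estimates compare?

The two estimates are replicates only if the first series leaves the paw and pathway unchanged. The 60°C step alone keeps the probe above 50°C for about 12.5 seconds, following other noxious steps. That is enough to burn mouse skin, and the resulting inflammation and sensitisation last far longer than the 90-second intervals. Pre-stimulus baselines correct fluorescence offsets but cannot undo altered sensitivity.

First-run thresholds, if the steps ascend, will mostly be reached before the damaging temperatures. Every second-run threshold will come from injured skin. Sensitisation should lower many thresholds, while cells whose input endings were damaged may respond less or fall silent.

Analyse paired differences by mouse, and do not average the runs. For true duplicates, cap both series near 48–50°C, check their stability, and deliver hotter steps once at the end.

As planned, the estimates should differ systematically, with the second probably lower in many cells and higher or absent in some. Only the first represents the uninjured threshold.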